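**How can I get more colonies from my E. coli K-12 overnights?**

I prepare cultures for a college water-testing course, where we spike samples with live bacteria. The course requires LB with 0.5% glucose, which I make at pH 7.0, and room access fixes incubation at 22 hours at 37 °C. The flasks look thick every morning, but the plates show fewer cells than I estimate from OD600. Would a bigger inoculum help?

**Best answer:** Probably not, since the cells would just reach stationary phase earlier. With that much glucose, E. coli releases acids that LB barely buffers. Cells can die in the soured broth while still contributing to OD.

Try starting considerably more alkaline than you would for fastest growth. A slow first few hours costs little if more cells are alive at hour 22.

Split sterile, cooled medium into portions and use NaOH to set them to 7.0, 7.5, 8.0, 8.5 and 9.0. Sterilize these by filtration, because heating sugar in alkali degrades it. Add identical inocula and incubate on your real schedule. Then check each flask's pH and spread serial dilutions. Multiply colonies by the dilution factor and divide by the millilitres spread to get CFU/ml. Do this on three different days and use the starting pH with the best live count.

I can't promise a winning value or a particular gain. Both depend on strain and medium, and 9.0 may be too high for K-12. Include it anyway, so that the counts show you where the limit is.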